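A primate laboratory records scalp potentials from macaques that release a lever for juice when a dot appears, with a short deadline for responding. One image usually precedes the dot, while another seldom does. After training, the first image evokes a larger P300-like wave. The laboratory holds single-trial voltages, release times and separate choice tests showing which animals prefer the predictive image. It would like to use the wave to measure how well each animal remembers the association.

Compare the images at equal response time (RT), then compare fast and slow releases after the predictive image alone. Both steps follow from how an average is built.

Write a trial's amplitude as A = b + kC + uU + noise. Here b is baseline, C is 1 for the predictive image, U is 1 when the animal prepares, and both are otherwise 0. Thus k represents cue sensitivity and u represents cue use. If preparation occurs on fractions p and q of predictive and other trials, ordinary subtraction gives

D = k + u(p − q).

When k is small, an animal that remembers perfectly but seldom prepares has D near zero.

Preparation shortens RT, so equating RT roughly equates U, leaving k. Using correct detections, pair each low-probability trial with the same animal's unused high-probability trial of similar RT, nearest in time. Calculate M = mean(high − low) at tolerances of 5, 10 and 15 ms.

Fixing the image cancels k instead. Pair high-probability trials from each animal's fastest and slowest thirds, and calculate S = mean(fast − slow), which reflects u.

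Hence M near zero with S resembling D indicates cue use, and memory must come from the choice tests. An M that persists at every tolerance supports sensitivity beyond speed.

Because learning changes these terms, separate training phases, and separate animals that pass the choice test from those that fail. The latter help check for general alertness. Human windows are 300–600 ms parieto-occipitally and 600–900 ms centrally for the preparatory negativity. Adapt these to macaques, ending both before the dot. Group confidence intervals by animal, and explore other latencies with cluster-based permutation tests.

The argument requires overlapping RTs. Inspect residual imbalance and each animal's share of pairs, since those ignoring the images match most easily, and recompute without any cross-animal pairs. Few pairs leave individual scores and a small k uncertain, and RT selection cannot demonstrate cause. Even human findings are inconsistent, so verify the pattern in these animals.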